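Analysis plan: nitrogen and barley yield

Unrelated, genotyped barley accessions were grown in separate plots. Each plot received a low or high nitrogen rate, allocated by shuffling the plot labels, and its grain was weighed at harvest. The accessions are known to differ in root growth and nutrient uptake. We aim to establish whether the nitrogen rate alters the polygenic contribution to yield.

Nitrogen rate was allocated by shuffling, which fixes the direction of any interaction. A heritable exposure, such as leaf nitrogen, could itself contain a genotype-by-yield effect. That would require its polygenic score in the product, its measured value as a main effect, and tests both ways. An allocated rate cannot contain such an effect.

We will therefore train additive and interaction scores on 80% of accessions. In the remainder, we will fit yield ~ additive score + rate + interaction score + interaction score×rate + covariates, assessing the product term with robust standard errors.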